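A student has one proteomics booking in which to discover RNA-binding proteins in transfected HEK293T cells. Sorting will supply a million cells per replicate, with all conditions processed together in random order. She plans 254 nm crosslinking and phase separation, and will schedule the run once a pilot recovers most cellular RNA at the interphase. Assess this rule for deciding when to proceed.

Batch effects are the customary concern, but joint, randomised processing deals with them.

The weakness is that the readiness test measures a proxy that can saturate. Where a few successful events suffice to recover one component, its yield levels off long before that of a component needing one event per molecule.

A transcript reaches the interphase with only a few crosslinks, but most proteins get there only if they are themselves linked. UV probably links a small minority. The pilot could therefore pass while the samples hold too little protein, and her only booking would be spent on a shallow list.

She should base the decision on protein, and use mild formaldehyde for discovery, since it recovers much more than UV from the same input. The treatment is 0.1% in PBS for 10 minutes at room temperature, then 125 mM glycine for 5 minutes. Her pilot should compare equal fractions of formaldehyde, UV, uncrosslinked and no-RNase preparations. She can schedule the run when hnRNP C and SRSF1 are strong and RNase-dependent, and histone H3 and actin are excluded, as expected at this dose. UV belongs afterwards, in confirming that selected hits bind directly.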